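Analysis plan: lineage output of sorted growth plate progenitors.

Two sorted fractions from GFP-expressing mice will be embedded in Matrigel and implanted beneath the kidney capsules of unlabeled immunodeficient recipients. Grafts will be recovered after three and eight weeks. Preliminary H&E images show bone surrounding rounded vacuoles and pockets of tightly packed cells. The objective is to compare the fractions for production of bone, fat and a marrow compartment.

Because residual gel can resemble adipocytes even at eight weeks, H&E alone will not determine fat content. Each graft will be split at collection for paraffin perilipin staining and frozen-section Oil Red O, with matched adipose controls. Adipocyte calls will require a perilipin rim and supporting lipid signal, plus GFP for donor attribution. Double negatives will be recorded as non-adipocytic, and untested vacuoles as undetermined. Since inflammatory infiltrates also pack cavities, the designation "marrow-like" will require precursors of several blood lineages, megakaryocytes and sinusoids comparable to those in recipient bone.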